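A marmoset breeder would naturally assume that a male with fluorescent sperm carries the fluorescent transgene. Yet a carrier's littermate can have glowing sperm with no detectable transgene in them, possibly because immune cells acquired from his sibling before birth deposit the protein.

A biochemist likewise assumes that the labelled subunit of a protein complex is the one that reacted with the probe. But a probe attached by a disulfide bond can pass to free thiols on a neighbouring subunit. In both cases, a marker is credited to whatever holds it last.

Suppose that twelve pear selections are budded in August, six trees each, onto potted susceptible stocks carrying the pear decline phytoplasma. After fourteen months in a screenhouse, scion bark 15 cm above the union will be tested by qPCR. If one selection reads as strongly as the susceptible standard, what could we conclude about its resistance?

The material being judged stays connected to another source of the marker. Anything durable and mobile can accumulate across such a connection without being made locally. Here the stock corresponds to the transgenic sibling or the true target, and the scion to the neighbour that picks up the signal. Imported phytoplasma DNA could make a resistant pear look susceptible.

For pear this is a suspicion, but it has a close precedent. Citrus scions on Liberibacter-infected stocks can have positive stems, occasionally at susceptible levels, while their leaves stay negative and their budwood transmits nothing. Import and dead cells are probably responsible.

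Conclude only that the bark contains phytoplasma DNA, and keep the selection. Test its leaf midribs repeatedly, graft its budwood onto healthy susceptible indicators, and finally cut it back and test the regrowth. Run the susceptible standard through every step to establish suitable timing. A resistant selection should stay negative while the standard turns positive. Discard only for reproducible leaf infection or transmission comparable to the standard.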